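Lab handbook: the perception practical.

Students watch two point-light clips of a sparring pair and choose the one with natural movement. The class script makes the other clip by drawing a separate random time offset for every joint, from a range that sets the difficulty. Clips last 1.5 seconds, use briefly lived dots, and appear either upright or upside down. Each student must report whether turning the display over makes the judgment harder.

Every joint receives its own offset, so this script already disrupts the timing inside each limb. Inversion costs can vanish when a script moves each arm or leg as one piece, probably because the altered figure still looks human. That does not happen here, so use the script as written.

1. Turn both clips over on inverted trials, so that orientation cannot give away the answer.
2. Keep duration and dot lifetime the same throughout, because either could change difficulty independently of orientation.
3. Run one staircase on the offset range for upright trials and another for inverted trials, since they are likely to settle at different levels.
4. Fit the range that yields 75 percent correct in each orientation, so that the comparison is made at equal performance.
5. Divide each student's inverted threshold by the upright one, which allows for differences in overall sensitivity.
6. Summarize the class ratios with a confidence interval, because individual estimates are noisy. Read a ratio reliably above one as an ordinary inversion cost.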